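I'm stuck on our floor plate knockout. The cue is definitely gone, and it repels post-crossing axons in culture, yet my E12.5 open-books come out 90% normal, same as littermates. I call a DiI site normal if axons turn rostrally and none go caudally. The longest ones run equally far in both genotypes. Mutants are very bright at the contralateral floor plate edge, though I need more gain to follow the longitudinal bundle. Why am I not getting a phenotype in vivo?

You may well have a phenotype that your scoring misses. A bright contralateral edge with a dim longitudinal bundle suggests that many axons stall at the floor plate exit, as you might expect after losing a repellent that pushes them out. The few that escape turn rostrally and run the full distance, so the site still counts as normal.

Reimage your preparations blind, with fixed settings and no saturation. For each site, divide background-subtracted signal at the exit, and about 100 µm along the bundle, by signal just before floor plate entry. Stalling predicts a higher exit ratio and a lower bundle ratio, whereas differences in dye loading should largely cancel. At 40x, look for piled-up growth cones, since tighter bundling could also brighten the edge. Match axial levels and use embryos as replicates, ideally five or more per genotype.

Next time, make smaller DiI injections so you can count the fraction of axons that stall, turn rostrally or turn caudally. Add E13.5 to distinguish delay from arrest. If individual axons remain unresolved, use sparse Atoh1-CreER labeling.

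Should those measurements match too, compensation by other repellents, such as Slits or Sema3B, becomes the best explanation, and I would remove one copy of a gene in a parallel pathway.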